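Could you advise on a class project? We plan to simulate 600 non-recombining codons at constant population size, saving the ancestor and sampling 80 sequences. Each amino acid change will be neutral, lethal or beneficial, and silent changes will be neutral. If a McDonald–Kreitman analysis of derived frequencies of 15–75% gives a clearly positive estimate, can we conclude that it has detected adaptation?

You are dropping part of a sample before describing the whole, which misleads if the dropped part holds something you needed to count. In linked sequences, sweeps can carry mildly harmful mutations to high frequency and fixation. Cutting at 75% then hides that relaxed constraint, and the passengers get counted as adaptive.

That requires mildly harmful mutations, and your model has none. Lethals cannot ride a sweep, and neutral amino acid changes ride just as silent ones do.

So yes, read the result as adaptation and keep 15–75%. Multiply synonymous divergence by the window's non-synonymous count/(synonymous count + 1), subtract that from non-synonymous divergence, and report the estimate with its counts.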